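A plant geneticist would naturally assume that whole-looking chromosomes have been repaired. In Arabidopsis, though, they can survive the first meiotic division and fragment in the second, probably because sister copies hold the pieces together until they separate. An undemanding test can hide a defect that a harder one exposes.

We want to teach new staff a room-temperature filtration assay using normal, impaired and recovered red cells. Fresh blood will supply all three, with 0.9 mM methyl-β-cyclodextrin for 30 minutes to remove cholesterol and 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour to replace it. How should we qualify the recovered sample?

The label promises function, so awarding it for a replaced ingredient would overlook any later failure.

| Role | Plant | Red cell |
|---|---|---|
| Reassuring sign | Whole-looking chromosomes | Normal cholesterol |
| Hidden defect | Breaks | Altered lipid arrangement |
| Harder test | Second division | Filtration |

Trainees could then be blamed for correctly finding poor flow.

With this regimen, cells pass a bulk cholesterol assay while rim domains remain absent and filterability impaired. Alongside content, therefore, image live cells labelled with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), counting rim and central domains against untreated cells. Have an experienced operator check filtration too. If the rim stays bare, label the tube "cholesterol content restored, rim domains absent".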